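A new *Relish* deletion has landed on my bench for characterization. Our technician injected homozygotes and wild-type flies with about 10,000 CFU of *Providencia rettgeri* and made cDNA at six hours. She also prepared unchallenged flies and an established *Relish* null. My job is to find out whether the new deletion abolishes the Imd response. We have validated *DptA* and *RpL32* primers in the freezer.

Most people would run *DptA* first, and I can't see a reason to do otherwise. The dose and timing gave me a moment's pause, because under these conditions Diptericins can fail to register the extra signaling caused by losing an inhibitor. For that question I would use *Attacin D* and consider whether Toll input was masking anything. Even that advice has mixed support across labs, and I'd check it against a *pirk* mutant.

But I am looking for a loss of activation. A possible ceiling cannot hide a collapse toward baseline, and Diptericin induction depends heavily on Relish. A large wild-type response makes my comparison easier.

So I'll run *DptA* and *RpL32* on everything and calculate 2^(−ΔΔCt), setting infected wild type to one. First I'll confirm that wild type induces strongly over unchallenged flies and that the established null does not. If the deletion resembles the null, I'll report that it abolishes this response. Intermediate induction would suggest residual function. I can set up the plate this afternoon.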